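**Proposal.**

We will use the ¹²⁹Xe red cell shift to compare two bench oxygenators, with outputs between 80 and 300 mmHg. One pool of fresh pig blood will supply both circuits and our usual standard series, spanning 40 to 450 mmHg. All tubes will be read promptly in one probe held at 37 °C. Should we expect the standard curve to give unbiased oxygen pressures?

**Review.** Temperature differences are the first thing many reviewers would query, but every tube is read at 37 °C.

I also considered whether the curve suits the unknowns. A rule imposes the traits of its source material, as when human cutoffs for X chromosome coverage leave ordinary ewes without an assigned sex. A human xenon curve would similarly mislead in living pigs, whose red cell shift falls rather than rises with oxygenation. It apparently drops about 2 ppm more between 40% and 100% inspired oxygen, beyond saturation, while the membrane peak stays fixed.

That error requires a difference between the calibration material and the test material. Here they are the same blood, and the standards bracket the outputs in oxygen pressure. Expect no bias from this source, with precision set by the curve's slope and scatter. I recommend proceeding as written.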